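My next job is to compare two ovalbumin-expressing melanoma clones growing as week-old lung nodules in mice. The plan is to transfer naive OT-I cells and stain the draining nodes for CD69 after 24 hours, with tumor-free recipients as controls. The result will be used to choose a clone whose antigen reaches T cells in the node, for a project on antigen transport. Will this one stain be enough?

Week-old nodules make me think of CD8 cells that become activated yet yield few IFNγ producers, even in uninvaded nodes. That varies from lab to lab, so before making any claim about effector function I would check IFNγ separately in our mice.

This project, though, asks only whether T cells meet antigen. CD69 answers that, whatever the cells become afterward, and a five-day cytokine arm would not change our choice. I will run the stain as planned and pick a clone that clearly raises CD69 above the tumor-free controls.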